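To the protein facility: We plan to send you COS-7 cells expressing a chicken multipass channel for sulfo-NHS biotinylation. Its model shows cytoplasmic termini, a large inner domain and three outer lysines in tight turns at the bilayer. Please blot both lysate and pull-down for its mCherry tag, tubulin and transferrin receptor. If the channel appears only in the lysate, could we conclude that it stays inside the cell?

Most people would ask about reagent leaking into cells, but your tubulin blot covers that. My concern is that detection rests on a few sites in cramped surroundings, which may react poorly however much protein is present. Nanoparticles show something similar: ligands level with a dense polymer coat capture little protein, probably because adjacent chains crowd over them.

The bilayer could shelter your three lysines in that way, and you would report retention for a channel that had arrived. Good transferrin receptor labeling wouldn't exclude this.

So no, not from that result alone. Lysine biotinylation largely misses mouse TMC1 at the surface, probably for lack of access, although it works on the human protein. For your channel this remains a suspicion. If you have a known surface-localized version, we can test whether it labels well above an ER-retained one. Otherwise, cotransfect EGFP-CAAX and book confocal time to quantify overlap in blindly selected cells. We would then confirm by isolating plasma membranes, comparing against the retained version and checking for ER contamination.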